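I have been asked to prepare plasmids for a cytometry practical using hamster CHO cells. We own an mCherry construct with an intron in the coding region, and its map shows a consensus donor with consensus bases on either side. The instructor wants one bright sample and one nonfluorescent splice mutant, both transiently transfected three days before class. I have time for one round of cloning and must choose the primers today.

My instinct is to swap the first intron base and be done. But that instinct comes from natural genes. On an abundant plasmid with ideal flanks, U1 can probably still recognize the site, and changing either donor base alone is likely to leave plenty of red cells. The class could get two samples with similar positive fractions.

I need two hits, so I will change intron bases one and two together. As a spare, I will combine one donor change with a disrupted flank, meaning the last exon base or intron bases three to six. I will make the single mutant too, but pencil it in as positive.

How far can I trust this? The pattern comes from one intron in human and mouse cells, and my species and fluorophore differ. I will therefore rehearse with every construct, the parent and a blue transfection marker, holding the gates fixed and recording both percentage and intensity. The class gets whichever mutant matches the marker-only background. I cannot call the single mutant normally spliced without looking at RNA.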